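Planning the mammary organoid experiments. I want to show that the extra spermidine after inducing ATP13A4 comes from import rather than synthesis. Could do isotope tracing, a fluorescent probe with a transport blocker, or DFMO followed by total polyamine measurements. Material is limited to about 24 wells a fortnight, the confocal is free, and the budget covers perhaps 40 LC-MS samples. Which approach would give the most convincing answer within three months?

I'll use isotope tracing, since it directly separates import from synthesis. The probe only reports analogue uptake, and DFMO itself stimulates import.

1. In the first month, I'll spend eight samples checking detection, pooling and timing, starting with 1 µM deuterated spermidine plus carbon-13 ornithine for 4 and 24 hours. I'll check viability, since ATP13A4 can make that dose toxic.
2. Then I'll run three independent batches, uninduced and induced, with and without AMXT 1501 (after confirming blockade by confocal), in duplicate. That takes 24 samples, allowing three pooled wells each.
3. The remaining eight cover matrix blanks and inducer-treated control organoids.

I'll remove the matrix cold, normalize to DNA, and heat-inactivate any serum. Import is convincing if deuterated spermidine accounts for the increase without more ornithine-derived spermidine. If material proves insufficient, I'll fall back on confocal imaging with probe and the competitor MGBG (10 µM, 30-minute pretreatment), since benzyl viologen can miss uptake through overexpressed ATP13A4. MGBG also inhibits spermidine synthesis, so I'll keep it out of the tracing.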